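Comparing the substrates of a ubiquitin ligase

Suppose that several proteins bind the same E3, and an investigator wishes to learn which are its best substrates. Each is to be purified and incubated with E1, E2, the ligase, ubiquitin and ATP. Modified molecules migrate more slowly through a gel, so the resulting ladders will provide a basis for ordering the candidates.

A common choice is His6-ubiquitin, but this reagent can make an efficient substrate appear inefficient. SCF-Fbxw5, for example, modifies MCAK weakly with it and much faster with untagged ubiquitin. Whether this reflects a substrate-specific effect or a generally less active reagent is unresolved, as is its reach to other ligases. A clear ligase-dependent ladder still demonstrates modification. To rank candidates or reject a weak one, however, use untagged ubiquitin, immunoblot for each substrate, and compare samples taken before the plateau against controls lacking ligase.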